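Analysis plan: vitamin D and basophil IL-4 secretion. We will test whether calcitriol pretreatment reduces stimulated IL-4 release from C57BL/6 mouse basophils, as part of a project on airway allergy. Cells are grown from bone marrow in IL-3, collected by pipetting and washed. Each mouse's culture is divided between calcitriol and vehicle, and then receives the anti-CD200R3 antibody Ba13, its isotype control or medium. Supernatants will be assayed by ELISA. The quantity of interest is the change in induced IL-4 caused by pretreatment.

The usual analysis treats Ba13-induced IL-4 as a measure of basophil responsiveness, which can mislead when the cells come from enzyme-digested mouse lung. In those unsorted preparations, Ba13 at 1 µg/mL can leave cytokines at baseline even though the cells respond to the anti-FcεRIα antibody MAR-1. Lung work therefore calls for MAR-1 at 1 µg/mL and a 3-hour harvest. The explanation is unknown and laboratories' results are mixed, so anyone adding lung samples should compare the antibodies first.

Our basophils are grown from marrow and collected by pipetting. They encounter neither lung tissue nor digestive enzymes, and Ba13 is an established stimulus for such cultures. We will use it as planned.

1. Read IL-4 concentrations from the standard curve and average the technical replicates.
2. Confirm, as routine quality control, that Ba13 exceeds isotype in vehicle-treated cells.
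3. Calculate induced release as Ba13 minus isotype, separately for each mouse and pretreatment.
4. Compare calcitriol with vehicle in a paired analysis, with the donor mouse as the unit, and report the mean difference and its 95% confidence interval.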